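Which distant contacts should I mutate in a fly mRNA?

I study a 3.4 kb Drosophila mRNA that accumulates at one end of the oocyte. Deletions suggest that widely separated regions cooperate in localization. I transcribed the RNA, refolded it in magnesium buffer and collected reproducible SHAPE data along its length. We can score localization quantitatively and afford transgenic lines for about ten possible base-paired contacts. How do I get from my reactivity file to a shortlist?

Best answer: Build the shortlist from two folds, one with your reactivities and one without them.

Your data describe the dominant conformation of naked, refolded RNA. A contact that forms briefly, or needs oocyte proteins, may be open in that sample. The software typically adds a pairing energy of 2.6 × ln(reactivity + 1) − 0.8 kcal/mol, which penalizes reactivities above about 0.36. It can therefore remove the very helix you want, and extra sampling or small parameter changes may not bring it back.

1. Run both folds on the whole transcript with no maximum pairing distance. Force only independently verified structures, and sample suboptimal structures in each run.
2. Pool the long-range helices and mark them as shared, SHAPE-only or thermodynamics-only.
3. Give every class some tests, perhaps four, three and three, although that split is untested. Rank by pairing probability within each class, since averaging the runs buries helices found in only one.
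4. Keep thermodynamics-only candidates at their rank even when a strand is reactive or has a local partner. This matters most, because filtering them would undo the second fold. Probing the same preparation again cannot exclude them.
5. Look for complementary segments that the SHAPE model leaves near each other without pairing them, counting distance as base pairs crossed. This is only an unvalidated hint.
6. For each contact, make two single-strand mutants and the compensatory double. Express localization as a fraction of wild type. A double clearly above both singles and their product supports pairing, even with partial rescue. Retest weak effects under limiting or competitive conditions.

Support for this strategy is thin and its false-positive rate is unknown, so let the rescue experiments decide. A contact absent from both folds also remains possible, particularly because standard folding excludes pseudoknots.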